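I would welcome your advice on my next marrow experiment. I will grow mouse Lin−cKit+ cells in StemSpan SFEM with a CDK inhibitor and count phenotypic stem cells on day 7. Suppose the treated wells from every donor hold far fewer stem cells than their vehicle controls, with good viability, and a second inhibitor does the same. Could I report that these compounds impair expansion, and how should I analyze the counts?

A hasty verdict that SFEM is unsuitable for inhibitor work would throw away a valid finding. The concern arises when a drug does nothing there. APEX1 redox inhibitors, for instance, look inactive in SFEM but roughly halve mouse phenotypic stem cell yield in polyvinyl alcohol medium, which is why negatives need retesting.

Your supposed defect is already clear in SFEM, so that medium is adequate. Divide each donor's absolute treated count by its vehicle count, test the log ratios against zero, and report impaired expansion in SFEM without adding another medium.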